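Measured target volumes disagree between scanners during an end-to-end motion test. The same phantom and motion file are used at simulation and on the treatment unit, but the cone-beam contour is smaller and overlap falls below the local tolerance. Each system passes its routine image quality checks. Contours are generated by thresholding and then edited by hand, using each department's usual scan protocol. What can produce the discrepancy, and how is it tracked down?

The most likely cause is that the same threshold is being applied to images that represent motion differently. A 4DCT maximum intensity projection shows the whole envelope at nearly full density, whereas cone-beam averages over time, so the ends of the travel fade and get cut off. Routine image quality checks use static objects and will not reveal this.

First calculate the true envelope. For a sphere moving in a line, it is the sphere's volume plus its cross-section times the peak-to-peak travel. Then scan the phantom stationary and moving on both systems, and work through these causes:

- Thresholding is responsible if the static volumes agree and a faint, full-length smear extends beyond the cone-beam contour. Compare against the 4DCT average image, set thresholds relative to each image's target and background values, and validate a lower threshold against the known envelope.
- The cone-beam scan may be too short if the smear itself is truncated or changes between repeats. A rapid scan can miss excursions, particularly with slow or irregular traces. Even over a whole breath, large motion that lingers at exhale can abruptly collapse the contour to near the static volume, because too few projections see the other positions. This may begin once travel exceeds the target's diameter, but step through amplitudes to find your own limit. Repeat three times at different starting points, then, even if they agree, use a scan of 60 seconds or more, or 4D cone-beam.
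- Reconstruction or editing differences are likely if even the static volumes disagree. Match slice thickness, compare the unedited contours, and have one person edit both with the same rules, checking for skipped slices.
- The simulation contour may be too large if cone-beam agrees with the calculation. Inspect the phases for sorting artefacts, and confirm that both runs used the same amplitude scaling and portion of the motion file.

Report longitudinal length and centroid offset alongside overlap, since a registration error lowers overlap without changing volume. If the discrepancy persists, test with a simple sinusoid, such as 15 mm travel and a 4 second period, and compare matching 4D phases or static scans at each extreme. A small sinusoid can pass where the original motion file fails, so retest that too. Resolve the discrepancy before relaxing the tolerance or relying on that protocol for moving targets.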